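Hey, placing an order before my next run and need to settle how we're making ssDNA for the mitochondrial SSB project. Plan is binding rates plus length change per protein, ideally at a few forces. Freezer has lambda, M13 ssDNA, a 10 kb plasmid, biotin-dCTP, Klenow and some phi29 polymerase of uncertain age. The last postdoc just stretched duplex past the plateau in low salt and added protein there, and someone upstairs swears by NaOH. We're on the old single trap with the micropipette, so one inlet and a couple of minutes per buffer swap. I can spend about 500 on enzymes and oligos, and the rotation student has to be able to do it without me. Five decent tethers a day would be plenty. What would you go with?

I'd use the 10 kb plasmid, biotinylated at both ends of the same strand, and pull the other strand off before adding protein. One prep lasts months, and it will have fewer nicks than lambda. Adding protein to merely overstretched duplex mixes binding with melting, and the strands reanneal at lower forces. It can also inflate your length change per protein, because if the SSB couples the two strands, they share the load and each stretches less.

Cut about 10 µg at a unique site leaving a 5′ overhang that templates C, and fill in with Klenow, biotin-dCTP and the other three dNTPs. Clean up, cut at a second site close to one end, and remove the stub. Then ligate on a roughly 50-fold excess of adaptor whose 5′-biotinylated oligo joins the strand still carrying the 3′ biotin. Remove free adaptor thoroughly, since it blocks beads, and avoid UV and vortexing. Order two restriction enzymes, T4 ligase, the two adaptor oligos and a cleanup kit, which should fit your budget.

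The student then catches a tether between streptavidin beads in 10 mM Tris with little or no salt, holds it just past the plateau under gentle flow for 10 to 30 seconds, and relaxes it. If the plateau is gone on the next pull, they swap to binding buffer, record a bare curve and add protein. Five a day is realistic. Try 5, 10 and 20 pN, with a fresh tether each.

Your slow inlet will limit the rates. Start around 1 nM and time the exchange with dye, trusting only rates several times slower than that. Length change per protein also needs a count, so divide the saturated change by the number of sites, using an independently measured footprint, and call it an estimate.

If peeling is unreliable, use about 20 to 50 mM NaOH on the same construct, at the cost of another swap. Rolling circle on M13 is good for very long tethers, but their unknown lengths complicate your measurement, so I wouldn't replace the phi29.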